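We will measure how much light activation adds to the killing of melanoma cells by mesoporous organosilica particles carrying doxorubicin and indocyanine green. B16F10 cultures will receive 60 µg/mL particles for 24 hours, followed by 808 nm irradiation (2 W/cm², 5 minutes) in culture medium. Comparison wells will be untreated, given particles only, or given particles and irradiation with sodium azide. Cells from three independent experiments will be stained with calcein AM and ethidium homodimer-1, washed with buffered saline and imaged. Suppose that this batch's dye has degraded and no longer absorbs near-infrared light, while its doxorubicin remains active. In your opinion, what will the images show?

During the first 24 hours, a melanoma cell takes up particles and receives doxorubicin. DNA damage accumulates, division stalls and some cells begin to die. When the laser comes on, the degraded dye absorbs nothing, so it supplies no heat, singlet oxygen or heat-driven drug release.

The cell could still be warmed directly. Water absorbs only about 2% per centimetre at 808 nm, giving a rough rise of 3°C over five minutes before heat losses. B16F10 melanin also absorbs, but an ordinary monolayer captures little of the beam and sheds heat into the medium. Rapid killing would need temperatures in the upper forties, which is unlikely in a plate cooling outside the incubator. A laser-only well would confirm this, especially for heavily pigmented cultures.

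With azide, the cell's respiration is inhibited, but glycolysis should carry it through a brief exposure. Prolonged exposure could add toxicity.

During staining and washing, an arrested but intact cell still turns green, whereas a dead one may detach and be rinsed away. Killing therefore appears partly as empty space. Doxorubicin can also add red nuclear fluorescence to living cells. Both effects apply equally across the particle groups.

The images should show a dense green untreated layer and three similar particle-treated groups, each with fewer green cells, some rounding and some red nuclei. Irradiation will add essentially no killing, and azide will provide no rescue. Counts of green cells per field will best show that the loss comes from the doxorubicin-loaded particles alone.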